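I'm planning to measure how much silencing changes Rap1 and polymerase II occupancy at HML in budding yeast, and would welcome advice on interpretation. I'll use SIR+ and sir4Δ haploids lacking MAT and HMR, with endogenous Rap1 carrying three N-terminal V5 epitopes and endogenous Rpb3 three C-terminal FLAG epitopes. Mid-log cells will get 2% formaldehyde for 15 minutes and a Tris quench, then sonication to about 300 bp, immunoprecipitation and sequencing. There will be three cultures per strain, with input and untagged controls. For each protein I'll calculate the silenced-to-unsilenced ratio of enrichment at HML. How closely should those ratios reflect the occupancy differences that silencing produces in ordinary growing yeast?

Let's first ask whether the tagged cells behave like ordinary yeast. Each tag adds only a few kilodaltons. Rap1's N terminus is largely dispensable and lies away from its DNA-binding domain and Sir-recruiting C terminus, while Rpb3 tolerates C-terminal tags well. Both proteins are essential, so a serious defect should show up in growth. Since both strains carry the same tags, we would need a defect that depends on silencing to distort the ratio much. That is unlikely, and normal growth and HML repression would be enough reassurance.

Next we can compare timescales. Fifteen minutes of fixation is long relative to many binding events, so capture could approach saturation and compress a Rap1 difference. However, protein-DNA cross-linking is inefficient, and Rap1 is a relatively stable binder that we are comparing at the same sequence. Some compression is possible, but it is unlikely to erase a substantial change. Silent chromatin may also shear less readily, although each strain's own input corrects much of that.

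The firmer limit is background. If unsilenced polymerase gives a signal of ten and background is one, even complete exclusion gives a raw ratio of 0.1. Our untagged controls show where that floor lies. Meanwhile, deleting MAT and HMR removes the competing copies of HML sequence, provided we also mask them in the reference, and 300 bp fragments can separate the promoter from silencers over a kilobase away.

We should therefore expect the ratios to be good approximate measures of what silencing does in ordinary growing cells, reliable for direction and substantial changes. We would calculate Rap1 separately at the promoter and each silencer, and Rpb3 over the transcribed regions, after accounting for background. If silenced Rpb3 matches the untagged control, we report its ratio as an upper bound.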